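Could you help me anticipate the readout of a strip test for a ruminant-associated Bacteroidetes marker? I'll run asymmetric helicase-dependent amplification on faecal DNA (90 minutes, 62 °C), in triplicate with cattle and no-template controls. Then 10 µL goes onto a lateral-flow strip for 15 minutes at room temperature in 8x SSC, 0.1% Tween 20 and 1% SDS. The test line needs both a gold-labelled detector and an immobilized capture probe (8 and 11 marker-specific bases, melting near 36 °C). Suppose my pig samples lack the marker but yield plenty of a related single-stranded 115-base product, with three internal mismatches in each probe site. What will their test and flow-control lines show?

The detail that stands out is that hybridisation happens at room temperature in 8x SSC, with well over 1 M sodium. Those are permissive conditions, and your pig reactions contain abundant single-stranded product, so it is reasonable to wonder whether a related sequence could bind well enough to give a false positive.

That would require both mismatched duplexes to hold at once, and these probes are too short for that. A perfect match melts near 36 °C, only about 10 to 15 degrees above the running temperature. In probes of this length, each internal mismatch typically costs very roughly 10 °C or more. Three leave just five matched bases in the 8-mer and eight in the 11-mer, broken into short runs. Both duplexes should therefore melt well below room temperature. High salt, abundant product and multiple probes on each gold particle help binding somewhat, but are very unlikely to make up that deficit at both sites.

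The pig samples should show no test line and a clear flow-control line. In the usual design, the control captures the gold conjugate independently of the amplicon, so it confirms that the strip ran properly. The no-template strips should look the same, while the cattle controls should show both lines. Your pig reactions may give a strong band on a gel, but the strip should correctly read them as negative for the ruminant marker.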